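Dear student,

Whatever a system can furnish for itself will seem to matter little when you add it. PC12 cells, which resemble neurons, illustrate this once they are given the D1 dopamine receptor. They grow neurites unprompted, probably on their own dopamine, so a stimulating drug is best tested by growing them with a receptor blocker, then washing it out while depleting their dopamine.

Tobacco cell extract offers another case. An engineered enzyme is added to load an unnatural amino acid onto transfer RNA, yet the amino acid enters protein without it, probably thanks to the plant's enzymes. A good preparation and a dead one can then be hard to tell apart. Keep those two busy baselines in mind.

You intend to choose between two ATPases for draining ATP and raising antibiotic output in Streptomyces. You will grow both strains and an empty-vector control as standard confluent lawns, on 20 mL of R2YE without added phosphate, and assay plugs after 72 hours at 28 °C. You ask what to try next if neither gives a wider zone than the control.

Before building anything stronger, ask whether the lawn furnishes its own energy shortage. Crowded mycelium probably exhausts its nutrients, which would lift your baseline as the cells' dopamine and the extract's enzymes seem to lift theirs. Two working ATPases could both look useless. Feeding the lawn phosphate might seem the counterpart of depleting dopamine, but 5 mM represses the engineered strain as well.

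Lower the inoculum instead. High density can start antibiotic production unaided, and by 10⁵ spores the zones may no longer separate strains that LC-MS still can. Repeat at about 10³ per plate, using 100 µL of 10⁴ viable spores per mL. Other groups' results are mixed, so include 10⁴ and 10⁵ to see how your control behaves. If it is strongly active even at 10³, try fewer spores or sample a day earlier.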